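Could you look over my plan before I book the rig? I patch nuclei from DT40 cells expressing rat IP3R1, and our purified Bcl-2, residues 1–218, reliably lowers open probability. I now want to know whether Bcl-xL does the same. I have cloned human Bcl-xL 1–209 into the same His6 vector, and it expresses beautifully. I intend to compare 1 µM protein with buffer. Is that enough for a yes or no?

A no would be uninterpretable, because your construct lacks the C-terminal membrane anchor. Purified Bcl-2 can inhibit IP3R1 without its anchor, but Bcl-xL appears to need it. The evidence is limited, so keep 1–209 as a comparison.

1. Make residues 1–233, with an N-terminal His6 tag, your main construct.
2. Measure its intact mass. E. coli can clip the tail, and neither the tag nor an ordinary gel will reveal this. If it is clipped, purify from inclusion bodies.
3. Test membrane activity, since even well-folded protein may lack it. Titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Expect a few tens of nanomolar to halve release relative to wells without Bcl-xL.
4. Patch at submaximal IP3, starting near 1 µM, because saturation hides inhibition. Compare 0.1, 0.3 and 1 µM full-length protein with buffer, 1–209 and your Bcl-2. Repeat near 100 nM IP3 to look for sensitization.

If 1–209 is the only protein that fails to inhibit, the anchor is required in your assay.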